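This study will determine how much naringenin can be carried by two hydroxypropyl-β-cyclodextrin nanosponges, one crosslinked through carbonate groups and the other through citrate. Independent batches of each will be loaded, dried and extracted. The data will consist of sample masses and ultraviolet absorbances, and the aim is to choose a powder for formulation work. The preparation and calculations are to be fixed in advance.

**Preparation.** All batches will be loaded from absolute ethanol. Stirring in water and freeze-drying the supernatant will not be used, because it lowers loading roughly tenfold in both networks. Each mixture will contain 5 mg/mL carrier and 10 mg/mL naringenin and will be stirred for 48 hours without light. The solid will be filtered off and given 72 hours to dry at 25 °C.

**Measurement.** A 20 mg portion will be sonicated for one hour in 10 mL of ethyl acetate and stirred overnight. The clarified extract will be read at 288 nm against standards.

**Calculation.** Percentage loading will be 100 × drug mass / carrier mass, with carrier mass taken as sample mass less drug mass. Because extraction also collects surface drug, the value will be reported as total loading. We anticipate around 20% for carbonate and around 5% for citrate.

**Selection.** We will report the mean and spread across batches for each network, and advance the ethanol-loaded powder with the higher mean.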